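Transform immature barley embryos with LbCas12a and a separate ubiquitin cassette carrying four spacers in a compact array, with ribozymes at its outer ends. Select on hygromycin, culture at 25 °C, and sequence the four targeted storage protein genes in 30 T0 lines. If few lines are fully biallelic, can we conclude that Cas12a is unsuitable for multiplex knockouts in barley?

This draft judges a whole technology by one minimal configuration. A shortfall due to the layout is then easily blamed on the tool.

Although Cas12a processes arrays, this layout can edit poorly in stable rice lines, so you might reject a useful nuclease. The cause is unknown and other labs' findings are mixed, making this a suspicion to test in barley at your cooler temperature.

In rice, near-complete editing takes both a dedicated Pol II cassette and ribozymes around every guide. Before drawing a conclusion:

1. Rebuild the same spacers as tandem hammerhead-crRNA-HDV units in their own ubiquitin cassette.
2. Raise at least 30 independent lines per design under identical conditions.
3. Sequence each site, separating biallelic edits from monoallelic and chimeric ones.
4. Compare the fractions biallelic everywhere, which should favour the rebuild if the compact layout is responsible.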